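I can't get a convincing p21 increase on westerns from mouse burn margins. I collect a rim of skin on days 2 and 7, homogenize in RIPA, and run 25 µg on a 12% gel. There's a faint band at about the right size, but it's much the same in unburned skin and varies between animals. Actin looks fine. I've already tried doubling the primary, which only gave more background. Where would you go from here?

I'd move to staining sections. After a burn, p21 tends to rise in a narrow band of cells, and homogenizing the rim dilutes them with dead tissue and normal skin, which has its own p21 in the epidermis and follicles. Differences in rim width could also explain the variation between animals.

Take a strip running from the burn into normal skin, fix it flat in formalin for about 24 hours, and embed in paraffin. Use heat retrieval and an antibody validated in mouse, such as the rat monoclonal HUGO291. Count the percentage of positive nuclei in 250 µm steps from the edge, scoring epidermis and dermis separately. Five or six mice per time point, plus unburned controls, is a sensible start. Match hair cycle stage where you can.

One control blot will tell you whether the western is worth pursuing. Run mouse cells with intact p53, such as early-passage MEFs, with and without 0.5 µM doxorubicin for 24 hours. Include your skin lysate alone and spiked with treated lysate.

- If the treated cells and spiked sample give strong bands, dilution or poor extraction is likely. Take a consistent 1 mm margin without eschar, pulverize it frozen, sonicate in buffer with 1 to 2% SDS and protease inhibitors, and load 40 to 50 µg.
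- If the treated cells are weak too, suspect the antibody or transfer. Several antibodies against human p21 recognize mouse poorly, so your faint band may be nonspecific. Use one validated against mouse knockout tissue, with 0.2 µm PVDF and about 45 minutes of wet transfer at 100 V.
- If the signal drops only in the spiked sample, suspect degradation or interference from fat. Use fresh inhibitors, keep everything cold, and avoid the lipid layer after spinning.

Normalize to total protein, since the cell mixture changes after burning. If staining is also ambiguous, Cdkn1a RNAscope on the same blocks gives you an answer that doesn't depend on an antibody.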